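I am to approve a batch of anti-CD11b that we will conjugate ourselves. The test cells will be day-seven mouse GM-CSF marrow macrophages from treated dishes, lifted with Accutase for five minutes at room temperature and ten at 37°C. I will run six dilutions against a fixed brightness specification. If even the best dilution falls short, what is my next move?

This test judges a reagent by a target that has just been through a digestion. Whenever a procedure can damage something exposed or fragile, its own damage may be recorded as a defect in the material. A cross-linked protein complex can come apart on a native gel despite being whole in solution, possibly through a weakened interface, and a good batch is discarded.

My equivalent would be discarding good conjugate because the harvest had left it less to bind.

I will retest before conjugating again. Warm Accutase reduces CD11b staining on these cells, probably by digesting the protein, whereas ten minutes at room temperature gives staining comparable to EDTA. I will take fresh dishes, allow only those ten minutes, collect in cold medium with serum, and gently scrape in the stragglers. A dish scraped after 15 minutes in EDTA on ice will be my reference. Only if live cells from both harvests remain dim will I turn to the conjugate.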